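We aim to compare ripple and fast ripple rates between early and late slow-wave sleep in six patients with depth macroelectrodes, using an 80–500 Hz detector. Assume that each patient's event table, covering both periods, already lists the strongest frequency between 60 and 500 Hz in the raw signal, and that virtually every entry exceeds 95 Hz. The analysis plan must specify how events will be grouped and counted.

The standard two categories will be used. Mislabeling is a risk when names rest only on the detection band, since sleep recordings can yield many events whose unfiltered peaks fall below 80 Hz. Here the frequencies come from raw data, the search reaches down to 60 Hz, and each patient has essentially no low peaks. No further screening is needed. We will classify events at 80–250 Hz as ripples and those above 250 Hz as fast ripples, divide by minutes analyzed, and compare periods within patients.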